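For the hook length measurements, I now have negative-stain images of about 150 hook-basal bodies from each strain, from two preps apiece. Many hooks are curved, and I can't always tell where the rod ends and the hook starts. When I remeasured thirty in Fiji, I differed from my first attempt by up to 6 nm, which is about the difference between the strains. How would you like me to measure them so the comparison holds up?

Please measure them blind, along the curve, with one fixed rule for the endpoints. A worst-case discrepancy of 6 nm isn't fatal, because random error averages down over 150 particles. The real danger is placing the boundary differently between strains.

1. Check the pixel calibration, then have someone crop, code and shuffle the particles from all four preps.
2. Set exclusions first. Keep side views with clear rings and a visible tip, and reject broken or overlapping particles. Keep curved hooks, since dropping them could select against long ones, and tally rejections per strain afterwards.
3. Start at the outer face of the L ring, which is much easier to see than the rod-hook junction. Any constant offset cancels in the comparison. End at the tip, or at the hook-filament transition if filaments are attached.
4. Trace the centreline with Fiji's segmented line and Fit Spline, at a fixed zoom and with consistent contrast. Save every trace in the ROI Manager.
5. Slip in thirty duplicates under new codes, and have a colleague measure those too. The standard deviation of your paired differences divided by 1.4 estimates your measurement error. Around 2 to 3 nm is fine, contributing only about 0.2 nm of uncertainty to each strain's mean.
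6. Plot every particle by prep, and report each prep's mean, median and standard deviation. Look at the tails too, since a length-control defect may change the spread more than the mean.

Try the rule on your original thirty before doing the lot. If the L ring is often obscured, measure from the MS ring throughout and call it rod-plus-hook length, provided your mutations shouldn't affect the rod.

I'd also make a third prep of each strain, stained and imaged side by side, because the preps are your true replicates. If preps of one strain differ as much as the strains do, more particles won't settle it.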